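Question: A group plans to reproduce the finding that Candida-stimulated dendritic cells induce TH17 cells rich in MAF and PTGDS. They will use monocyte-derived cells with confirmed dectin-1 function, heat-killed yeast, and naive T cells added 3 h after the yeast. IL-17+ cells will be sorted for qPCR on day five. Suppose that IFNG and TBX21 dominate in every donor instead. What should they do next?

Model answer: Defective yeast recognition is a natural first thought, but receptor function is confirmed. A uniform discrepancy points to something that all the cultures share, such as a handover made early in a chain of events. Each link takes time, and downstream cells may be committed before the last link delivers its product.

The chain here runs from IFN-β through integrin αvβ8 and MMP14 to active TGF-β, and takes many hours. T cells arriving at 3 h probably outrun it, and so escape its suppression of IFN-γ. The group could announce a failed replication when they had only examined an earlier state of the dendritic cell.

The same yeast can produce either signature, depending on how long priming lasts. They should repeat with 3 h and 48 h priming side by side, plus unstimulated cells, and stain for both cytokines as well as measuring transcripts. They should also test whether active TGF-β1, at 20 ng/ml, cuts co-producers in the short arm to roughly a fifth of IL-17+ cells. If co-producers still dominate at 48 h, they should examine type I interferon, since either blocked signalling or excess IFN-β prevents TGF-β activation.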